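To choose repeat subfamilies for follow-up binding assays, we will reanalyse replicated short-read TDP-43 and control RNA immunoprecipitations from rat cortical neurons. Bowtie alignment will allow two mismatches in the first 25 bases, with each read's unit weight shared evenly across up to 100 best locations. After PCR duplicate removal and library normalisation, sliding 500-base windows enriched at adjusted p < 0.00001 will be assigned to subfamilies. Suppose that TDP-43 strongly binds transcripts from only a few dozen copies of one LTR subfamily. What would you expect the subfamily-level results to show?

Your readout measures where immunoprecipitated reads can align, so the main question is whether sharing them among similar copies erases the signal. A read matching 50 locations contributes only 0.02 to each, which could leave individual windows below your stringent threshold. However, the bound copies also contribute weight to one another, control reads are shared in the same way, and older LTR copies usually carry enough substitutions to narrow the best matches considerably. Losing strong binding altogether would require low coverage or a very young subfamily with hundreds of nearly identical copies. That is possible, but it is not the likeliest case.

Sharing could also send weight to a related subfamily. Because you retain only the best locations, most should stay within the true one, with spillover largely confined to close relatives sharing the bound sequence. Abundant repeat RNA could also contribute background, but without TDP-43 binding it should appear in both immunoprecipitations and yield few enriched windows.

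I would expect the correct LTR subfamily to stand out, with a group of significantly enriched windows and perhaps a weaker signal in its nearest relatives. That is a sound basis for choosing it for binding assays. Some enriched windows may lie in unbound copies that received shared reads, so their number will not tell you how many copies are bound, and an average over the whole subfamily would understate the binding. Design your probes from the enriched sequences, using uniquely mapping reads where available to identify particular copies.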